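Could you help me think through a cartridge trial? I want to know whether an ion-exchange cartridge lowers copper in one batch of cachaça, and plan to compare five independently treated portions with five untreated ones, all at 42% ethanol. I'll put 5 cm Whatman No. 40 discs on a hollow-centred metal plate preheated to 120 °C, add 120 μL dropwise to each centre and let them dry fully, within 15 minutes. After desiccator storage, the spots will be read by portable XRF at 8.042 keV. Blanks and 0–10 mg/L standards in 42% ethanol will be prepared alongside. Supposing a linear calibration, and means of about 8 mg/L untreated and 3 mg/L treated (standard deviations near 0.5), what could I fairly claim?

The thing to check is whether anything besides copper removal could make the treated spots read so much lower. Heating is one candidate, but the copper salts in a spirit are not appreciably volatile at 120 °C, and the hollow centre keeps the wet spot off the metal. Drying temperature can affect how far the liquid spreads, and hence how much copper lies under the beam. However, standards and both groups dry the same way, so that effect is absorbed into the calibration.

The cartridge might also remove acids or other solutes and so alter how copper moves through the paper. To explain your result, that would have to cut the copper in the measured area by about 60% in treated spots alone. With the same ethanol content, volume and rapid dropwise drying, any such difference should be far smaller.

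With five portions per group and standard deviations near 0.5 mg/L, the difference of 5 mg/L has a standard error of about 0.32, giving a 95% confidence interval of roughly 4.3–5.7 mg/L. Both means lie within your calibration range.

You could fairly claim that, under the conditions tested, cartridge treatment lowered total copper in this batch from about 8 to 3 mg/L, a reduction of roughly 63%. State the flow rate, volume treated and number of cartridges used. The trial would not establish cartridge lifetime, performance on other batches or effects on flavour.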